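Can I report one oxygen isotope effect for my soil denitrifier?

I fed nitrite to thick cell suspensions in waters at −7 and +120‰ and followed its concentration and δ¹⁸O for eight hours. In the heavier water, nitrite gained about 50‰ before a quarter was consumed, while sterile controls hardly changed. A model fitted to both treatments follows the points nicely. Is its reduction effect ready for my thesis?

Best answer: That early 50‰ gain points to cells rapidly exchanging nitrite oxygen with water. Labelling amplifies any exchange your model misses, and the reduction effect absorbs the error even when the curves look excellent.

Repeat with unlabelled, +25, +55 and +110‰ water in triplicate, since intermediate levels separate trend from scatter. Keep exchange in the model, fit every bottle individually, and plot each parameter against water δ¹⁸O. A genuine isotope effect stays constant, so combine bottles only if no trend appears. Otherwise, refit at several fixed exchange rates and present any persistent drift as model uncertainty.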